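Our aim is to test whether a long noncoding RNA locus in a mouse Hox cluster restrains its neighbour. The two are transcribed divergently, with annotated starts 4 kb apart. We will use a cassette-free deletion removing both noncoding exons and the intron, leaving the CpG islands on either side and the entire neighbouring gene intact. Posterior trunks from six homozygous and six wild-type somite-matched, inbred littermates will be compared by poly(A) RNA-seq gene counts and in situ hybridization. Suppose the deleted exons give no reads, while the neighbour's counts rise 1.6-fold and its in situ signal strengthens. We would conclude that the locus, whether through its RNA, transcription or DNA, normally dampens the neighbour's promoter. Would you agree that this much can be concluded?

The claim sensibly leaves open whether RNA, transcription or DNA is responsible, so the usual objection to a deletion does not apply. No cassette remains to supply a foreign promoter, and somite-matched inbred littermates address stage and background. Six embryos per genotype could reasonably resolve a 1.6-fold change, while a stronger in situ signal argues against a mere difference in dissection.

The claim does, however, specify the neighbour's promoter. Gene counts and an in situ probe detect RNA containing the neighbour's sequence, wherever it began. They report on that promoter only if the RNA has the same origin in both genotypes.

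The geometry gives reason to question this. Because the genes diverge, the deletion begins about 4 kb upstream of the neighbour and extends away from it. The CpG island beyond the deleted segment is therefore brought closer, and any termination signals within that segment are lost. CpG islands often initiate transcription in both directions, so RNA starting there could now cross the junction and run into the neighbour on its sense strand. If spliced or polyadenylated using the neighbour's signals, it would be captured, counted and hybridized like the normal message. Both readouts could then rise with the neighbour's promoter no more active than before. The absence of reads from the deleted exons confirms the deletion but says nothing about such a transcript.

This is an untested possibility, but it would produce the same results without the proposed repression. I would therefore accept only that the deletion increases RNA containing the neighbour's sequence. Before attributing this to its promoter, the authors should align the reads to the deletion allele to look for upstream coverage and new splice junctions, and use a quantitative, cap-dependent 5′-end assay to show that the increase comes from the normal start site.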